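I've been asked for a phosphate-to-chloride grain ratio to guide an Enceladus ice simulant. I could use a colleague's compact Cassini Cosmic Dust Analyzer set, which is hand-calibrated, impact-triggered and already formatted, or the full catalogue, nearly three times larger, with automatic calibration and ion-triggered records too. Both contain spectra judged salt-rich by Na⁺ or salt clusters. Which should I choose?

Both have passed a membership test, but on unequally complete records. Wherever evidence is clipped, types with no backup credential get undercounted. I'm reminded of tiny tumour immune cells, where electrical leak distorts the voltage signature of proton currents, so standard criteria would probably reject valid recordings.

My fragile signature is Na⁺, absent whenever its arrival triggers recording. Chloride grains remain identifiable from clusters, while phosphate grains apparently leave the class. The full catalogue would probably shortchange the simulant's phosphate, perhaps nearly threefold, though few grains support that number.

I'll take the compact set, confirm its trigger metadata, and count both subtypes there. I'll supply that ratio with its counting uncertainty, noting that it assumes both types trigger on impact equally readily.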